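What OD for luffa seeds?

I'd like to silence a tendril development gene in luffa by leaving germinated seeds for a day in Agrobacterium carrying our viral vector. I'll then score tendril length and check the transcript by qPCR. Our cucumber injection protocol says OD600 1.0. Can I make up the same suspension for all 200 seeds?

Best answer: People usually carry over the injection density, but that can cost you most of your silenced plants. In day-long bottle gourd soaks, roughly 90% of seedlings bleach with a phytoene desaturase (PDS) marker at 0.4, versus roughly 25% at 1.0. Luffa's optimum is an open question, so first soak about 30 seeds each with PDS at 0.2, 0.4 and 1.0, plus an empty-vector control. Count bleached plants per seed treated three weeks after sowing. If all fare badly, check the inoculum and try peeling. If all work well, use 0.4. Otherwise, take the winner.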